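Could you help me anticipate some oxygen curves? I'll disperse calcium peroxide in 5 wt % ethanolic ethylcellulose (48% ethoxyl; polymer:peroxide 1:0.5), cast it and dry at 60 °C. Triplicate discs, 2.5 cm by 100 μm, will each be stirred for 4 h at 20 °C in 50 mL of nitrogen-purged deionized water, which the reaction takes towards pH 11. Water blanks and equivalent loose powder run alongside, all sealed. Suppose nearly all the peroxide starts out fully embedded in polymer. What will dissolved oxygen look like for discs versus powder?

Let's start with the inventory. Each disc holds roughly 20 mg of peroxide, worth about 3 to 4 mg of oxygen, or 60 to 80 mg/L at full conversion. We should see only a fraction of that, because calcium peroxide reacts slowly at 20 °C and some product remains as hydrogen peroxide.

Could pH 11 destroy the coating and erase the difference? That would require substantial erosion within four hours, but ethylcellulose is a water-insoluble ether with no esters to saponify, so the film should stay intact.

Could complete embedding shut release off instead? Ethylcellulose is fairly permeable to water and oxygen. With a rough water diffusivity of 10⁻⁸ to 10⁻⁷ cm²/s, we reach the midplane, 50 μm in, within minutes to tens of minutes. Buried grains therefore get some water, but uptake is small and calcium hydroxide escapes poorly, so they react much more slowly than freely wetted powder.

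We should expect the powder curve to rise earlier and more steeply, then bend as alkalinity and products accumulate. The discs should show a lag followed by a shallow, sustained rise, remaining below the powder at four hours and perhaps only modestly above the near-zero blanks.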